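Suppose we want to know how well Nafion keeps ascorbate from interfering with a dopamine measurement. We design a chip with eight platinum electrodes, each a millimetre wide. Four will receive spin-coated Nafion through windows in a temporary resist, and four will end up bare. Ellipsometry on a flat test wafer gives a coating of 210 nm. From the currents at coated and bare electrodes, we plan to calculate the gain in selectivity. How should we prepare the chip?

Most people would choose two microns of resist, ten times the film, but that comparison forgets the solvent. Divide 210 nanometres by a solids volume fraction of about 0.003, and you have seventy microns of liquid. A low step probably stays under until the coating has become one sheet. Tear that sheet during stripping and you may expose platinum, whose ascorbate current you will blame on a leaky membrane.

So begin with fifteen to twenty microns of resist, and let each pad dry in its own well. Dilute five percent Nafion with five parts isopropanol, spin three to ten seconds at 750 to 1000 rpm, and give it twenty minutes at 120 Celsius in a convection oven. Rehearse the liftoff on a scrap.

Before recording any currents, look for lost pads, bridges and rims, and measure the film on the electrodes themselves. If you see bridges, put down less Nafion. We have only one laboratory's experience behind this recipe, so your selectivity figure depends on that inspection.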